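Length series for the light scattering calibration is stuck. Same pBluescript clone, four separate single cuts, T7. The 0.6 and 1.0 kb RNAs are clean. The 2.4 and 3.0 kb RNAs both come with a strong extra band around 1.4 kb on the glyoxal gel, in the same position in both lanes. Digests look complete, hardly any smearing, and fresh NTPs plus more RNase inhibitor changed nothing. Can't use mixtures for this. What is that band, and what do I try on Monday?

That band is most likely T7 terminating in pBluescript's pUC origin, which can act as an unannotated, partial terminator. Your two shorter templates end before the stop.

1. On Monday, check whether 1.4 kb downstream of the promoter falls within the origin. If not, look there for a hairpin followed by a U-rich run, or a class II T7 terminator. Confirm that neither digest contains a faint extra fragment.
2. Start new templates that day. My preferred fix is an unrelated clone with at least 3 kb of insert, cut or amplified to end before the origin. Alternatively, enlarge your insert until 3 kb fits before it. A stop within the insert can simply be deleted. Test each at small scale, and remake all four if composition must match.
3. Meanwhile, try small reactions at 30 and 37 °C, though changing conditions rarely eliminates termination. Transcribing the opposite strand with T3 may avoid the stop, but needs new cuts and its own gel check.

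If you need these exact sequences, gel purify the full-length RNAs, then remove agarose particles by size exclusion before scattering.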